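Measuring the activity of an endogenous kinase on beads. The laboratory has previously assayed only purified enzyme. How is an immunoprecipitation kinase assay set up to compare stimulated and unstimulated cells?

The reaction is much like your purified enzyme assay, but you must preserve the activation state and show that the activity belongs to your kinase. Choose an antibody that precipitates native protein without blocking the active site.

Harvest stimulated and unstimulated cells together on ice in buffer containing 150 mM NaCl, 1% Triton, and protease and phosphatase inhibitors. Incubate 200 to 500 µg of cleared lysate with 1 to 2 µg of antibody for two hours at 4 °C, then with protein A/G beads for one hour. Wash three times in lysis buffer and twice in kinase buffer (25 mM HEPES pH 7.5, 10 mM magnesium chloride, 1 mM DTT, 10 mM beta-glycerophosphate).

Add 30 µl of kinase buffer containing 1 to 5 µg of substrate and 100 µM ATP, including about 5 µCi of gamma-labelled ATP. Shake at 30 °C for 20 minutes, stop with sample buffer, run a gel and phosphorimage. Cold ATP and a phosphospecific antibody work well if the site is known.

Include IgG and no-substrate controls, purified enzyme as a positive control, and a selective inhibitor or knockout lysate, since other kinases can coprecipitate. Run a pilot time course to find the linear range, then compare three independent experiments, normalising to kinase recovered. For kinases near 50 kDa, blot with a light-chain-specific secondary.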